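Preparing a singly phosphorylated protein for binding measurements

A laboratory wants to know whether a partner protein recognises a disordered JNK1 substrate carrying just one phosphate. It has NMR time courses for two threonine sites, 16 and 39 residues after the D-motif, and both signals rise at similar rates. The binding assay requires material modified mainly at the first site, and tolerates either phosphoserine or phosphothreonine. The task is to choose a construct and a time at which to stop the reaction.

Such curves arise as docked JNK1 samples the flexible chain and modifies each site at its own rate. Within about 13 to 43 residues downstream, that rate depends chiefly on the acceptor and flanking sequence. The nearer threonine therefore gains little from its position, and stopping early merely gives a mixture.

Convert the desired site to serine, the faster acceptor, and retain the following prolines. Match the flanks, which can outweigh this preference. Avoid relocating the other site upstream if it must later be filled, because phosphorylation there is strongly suppressed.

Fit the new curves to p(t) = 1 − exp(−kt) and calculate r = k_fast/k_slow. Confirm independence by checking that there are no lags and that alanine at either site leaves the other's rate unchanged. The desired fraction is then p_fast(1 − p_slow), which peaks at t = ln(1 + r)/k_fast. It reaches about 38% for r = 2 and 72% for r = 10.

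Because laboratories disagree on how generally these preferences hold, measure r on a pilot batch before committing material.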